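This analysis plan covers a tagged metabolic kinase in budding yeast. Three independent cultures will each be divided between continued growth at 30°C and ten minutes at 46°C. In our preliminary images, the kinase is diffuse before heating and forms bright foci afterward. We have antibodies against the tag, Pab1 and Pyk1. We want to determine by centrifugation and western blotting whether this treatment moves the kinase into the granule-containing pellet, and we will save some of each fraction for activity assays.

The central step is to compare the kinase's pellet-to-supernatant ratio in heated cells with that in unstressed cells processed identically. Native fractionation is suitable for this. It can mislead after mild heat, such as 37°C, when a protein may leave its foci during lysis even though Pab1 still pellets. That situation calls for parallel samples crosslinked with formaldehyde. Our only stress is 46°C, which produces sturdy granules, so we will proceed without fixation. This also preserves material for the activity assays.

1. When treatment ends, we will fix a small aliquot for microscopy and immediately harvest the rest of each culture.
2. We will lyse cells with glass beads at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors.
3. We will clear lysates at 2,000 × g for 10 minutes at 4°C and save a total sample.
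4. We will spin the remainder at 10,000 × g for 10 minutes at 4°C, keep both fractions, and reserve portions on ice for activity measurements.
5. We will heat the blotting portions in sample buffer and probe for the kinase, Pab1 and Pyk1, using unsaturated exposures.
6. For each culture, we will calculate enrichment as (pellet/supernatant at 46°C) divided by (pellet/supernatant at 30°C), and report it beside the counts of foci.

Pab1 should move into the pellet with heat, while Pyk1 should remain largely soluble. If Pyk1 pellets, we will check for unbroken cells. A separate culture will receive 100 µg/ml cycloheximide 10 minutes before heating to test dependence on polysome disassembly.

Enrichment consistently above one will be reported as stable association with sedimenting material after severe heat. We will call the foci stress granules only if they also colocalize with a stress granule marker.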